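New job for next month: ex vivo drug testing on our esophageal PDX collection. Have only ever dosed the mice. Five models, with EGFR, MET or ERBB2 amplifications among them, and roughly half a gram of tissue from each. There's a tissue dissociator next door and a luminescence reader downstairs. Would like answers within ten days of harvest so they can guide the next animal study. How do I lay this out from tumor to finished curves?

I'd run a five-day treatment on freshly isolated tumor clusters and read it with CellTiter-Glo 3D, which gives you curves by day eight or nine. Practice on one spare tumor, then stagger the harvests.

On day zero, collect into cold medium, trim necrosis and save pieces for DNA and viable freezing. Mince the rest and run it on the dissociator with its human tumor enzymes for 30 to 60 minutes at 37°C. Strain at 100 µm, lyse red cells if needed and use a magnetic mouse cell depletion kit, since stroma flattens the curves. Columns need a finely strained suspension, but the cells can reaggregate afterward. Aim for at least 70% viability, adding dead cell removal if necessary.

Seed 1,000 to 2,000 live cells in 40 µL per well in white, low-attachment 384-well plates. Use Advanced DMEM/F12 with B27, glutamine, Primocin, 10 µM Y-27632 and 2 to 5% Matrigel. Leave HGF out of the base medium and keep EGF minimal or absent, because both can mask the dependencies you're testing. If pipetting by hand is awkward, use 96-well plates with 5,000 to 10,000 cells.

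For MET-amplified models, seed a second MET inhibitor series in 250 ng/mL human HGF, with its own vehicle wells. Many grow without this ligand, but any that need it can stall and look insensitive. That may not apply to yours, so check whether HGF improves vehicle growth before choosing which curve to trust.

Dose on day two with nine threefold dilutions in triplicate, holding DMSO at 0.1%. Test every model against erlotinib and lapatinib from 10 µM and capmatinib from 1 µM, or your intended animal drugs, so unamplified models serve as comparators. Include vehicle, medium-only and staurosporine wells, and read a spare plate at dosing. Trastuzumab can underperform here because immune effectors are missing.

On day seven, add reagent, shake for five minutes and read 25 minutes later. Subtract background, normalize to vehicle and fit four-parameter curves. Rank by area under the curve and maximum effect, favoring responses at exposures achievable in mice, and confirm on a second tumor when you can.

If vehicle signal falls well below the starting read, distrust that curve. Repeat with a three-day exposure or with gently digested fragments embedded in Matrigel.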